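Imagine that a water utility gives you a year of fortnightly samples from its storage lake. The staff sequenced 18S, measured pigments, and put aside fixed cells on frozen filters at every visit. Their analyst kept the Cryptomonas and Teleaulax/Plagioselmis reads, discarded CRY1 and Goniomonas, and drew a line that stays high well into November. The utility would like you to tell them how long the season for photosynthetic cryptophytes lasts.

What has the analyst assumed? That everything filed under a photosynthetic genus photosynthesizes. Yet cryptophytes with no visible chloroplast appear to be filed there too, and outside a bloom they can outnumber the pigmented ones. Discarding the two familiar heterotrophic groups leaves them in, so the season may look too long.

Your curve therefore has to come from the microscope, on every date. Take the filters and light up the cryptophytes with a general probe, CryptoB, using the amplified fluorescent hybridization called CARD-FISH. Stain nuclei with DAPI. Now ask of each probe-positive cell whether it shows chloroplast autofluorescence, having made sure that known phototrophs still do after the same treatment. Divide the number that do by all the eukaryotes you counted, and multiply by eukaryotes per milliliter. Plot that, and you have your season.

Could you count once and correct the whole year? No, because the pigmented share keeps moving.

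I should say that this warning rests on little field evidence, and the hidden cells have not been sequenced individually. Test it by laying November's reads beside your counts and pigments.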